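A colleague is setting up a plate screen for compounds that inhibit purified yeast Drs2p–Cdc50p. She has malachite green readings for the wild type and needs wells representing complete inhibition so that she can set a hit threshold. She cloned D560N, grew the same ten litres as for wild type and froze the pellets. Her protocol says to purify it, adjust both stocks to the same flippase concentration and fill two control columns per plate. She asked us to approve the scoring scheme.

The customary choice is to replace the phosphorylated aspartate and grow the normal volume, but this assumes normal expression. D560N makes both Drs2p and Cdc50p scarce, so these pellets are unlikely to supply the screen. If r is the mutant's yield per litre divided by the wild type's, concentrating it to match could also raise contaminant activity by roughly 1/r. That would lift the baseline and make weak inhibitors look strong.

She should fill those wells with E342Q. This mutant is defective in dephosphorylation and lacks the specific ATPase activity, yet purifies with Cdc50p in wild-type amounts.

Before another large growth, she should blot equal membrane protein from small parallel cultures for both subunits. She should then run pilot eluates, loaded by culture volume, beside diluted wild type to measure r, because the evidence on D560N gives no dependable figure. The required culture is 10/r litres.

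The threshold can be set once the control shows a similar background per eluate volume and no response to phosphatidylinositol-4-phosphate in the presence of phosphatidylserine.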